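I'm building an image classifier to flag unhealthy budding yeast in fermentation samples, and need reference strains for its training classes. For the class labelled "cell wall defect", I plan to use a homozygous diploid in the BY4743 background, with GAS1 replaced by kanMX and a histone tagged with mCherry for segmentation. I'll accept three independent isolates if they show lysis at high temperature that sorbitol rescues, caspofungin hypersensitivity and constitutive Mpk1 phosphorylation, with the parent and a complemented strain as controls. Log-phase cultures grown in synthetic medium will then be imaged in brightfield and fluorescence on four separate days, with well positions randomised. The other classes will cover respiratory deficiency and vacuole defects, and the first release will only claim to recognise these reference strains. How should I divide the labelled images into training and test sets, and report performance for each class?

Cells from one culture share its growth history, focus and illumination, so a random split of cell images would probably flatter the classifier. Your four days and three isolates let you test on material it has never seen.

The other concern is whether something besides the defect gives away the label. Randomised wells deal with position, and day cannot identify a class provided every class is imaged each day. The histone tag would be a shortcut if only some strains carried it, but since segmentation depends on it, I assume it is the same throughout, including in the healthy parent. The kanMX marker is unlikely to alter appearance, and independent isolates with complementation make a stray mutation an unlikely explanation for the phenotype.

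The network may well learn the large, round shape of gas1 cells instead of anything common to all wall defects. That would matter for a claim about unfamiliar mutants or real fermentations, but it is a legitimate way to recognise these reference strains, which is all your first release promises. I see no need for more strains or assays.

Go ahead as planned, and hold out one day and one isolate per class together. Train on the remaining two isolates from the other three days, test on the held-out isolate on the held-out day, and rotate through all twelve combinations. Any class represented by a single strain can be held out by day alone. Do all tuning within the training portion, keeping each well's images together. Report precision and recall for each class, the confusion matrix with class counts, and the fraction of healthy cells wrongly flagged. Show the spread by day and isolate instead of intervals based on cell numbers, since the folds overlap and thousands of cells still represent only four imaging days.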